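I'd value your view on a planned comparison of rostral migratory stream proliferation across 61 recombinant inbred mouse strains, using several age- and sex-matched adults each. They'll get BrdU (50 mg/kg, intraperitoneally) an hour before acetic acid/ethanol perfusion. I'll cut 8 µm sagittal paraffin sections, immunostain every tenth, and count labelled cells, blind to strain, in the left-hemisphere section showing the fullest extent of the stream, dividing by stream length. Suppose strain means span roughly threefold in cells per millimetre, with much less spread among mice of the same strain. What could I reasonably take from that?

An hour of BrdU labels cells in S phase with little time for migration, so you're measuring local proliferation. My first question is whether one 8 µm section can represent a curved, three-dimensional stream. With sections sampled 80 µm apart, you'll sometimes catch its centre and sometimes be off it. But that luck applies to each mouse separately, so it would show up as scatter within strains, and you're supposing that scatter is small.

For section choice to produce the pattern, it would have to err consistently by strain, and by something approaching threefold. You're choosing by the same anatomical rule, counting blind and dividing by length, which makes that implausible. A consistently thicker stream could hold more dividing cells per millimetre, but that would itself be a real strain difference.

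So I'd take it that the strains really differ, by roughly threefold, in S-phase cells per millimetre of sectioned stream. With age and sex matched, that points to a substantial heritable component, and it's a good trait to take into QTL mapping.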